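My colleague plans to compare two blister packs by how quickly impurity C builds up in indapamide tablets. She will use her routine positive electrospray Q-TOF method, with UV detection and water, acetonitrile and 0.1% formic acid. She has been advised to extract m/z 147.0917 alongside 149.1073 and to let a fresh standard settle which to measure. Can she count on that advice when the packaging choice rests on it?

Yes, provided she assigns the peak by retention time. Impurity C can appear predominantly at 147.0917, and extracting both masses captures signal that 149.1073 alone would miss. It does not establish identity, because the protonated aminoindole degradant shares the lower mass. She should match her standard's retention time and, if the aminoindole is obtainable, show that it elutes apart.

Her plan should begin with a low collision energy full scan of the fresh solution, with each mass extracted at ±0.003 Da and overlaid on the UV. An absent or displaced 147.0917 means measuring 149.1073. A lone 147.0917 is usable once the standard is verified by NMR or against a new lot. If both ions sit under the main UV peak, she should try 147.0917 first and settle on whichever gives the better reproducible signal-to-noise ratio in spiked tablet extract.

Once she has confirmed a steady ion ratio across concentrations and run order, she should calibrate on the chosen ion and use it to compare both packs.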